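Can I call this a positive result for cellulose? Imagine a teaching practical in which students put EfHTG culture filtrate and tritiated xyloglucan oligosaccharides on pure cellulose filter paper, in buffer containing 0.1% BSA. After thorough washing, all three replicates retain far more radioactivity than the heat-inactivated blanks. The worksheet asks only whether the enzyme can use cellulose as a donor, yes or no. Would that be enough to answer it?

Yes, it would. Label that survives washing, at levels far above the heat-inactivated blanks, is the evidence this assay is designed to give.

The BSA concentration becomes important when you ask how active EfHTG is on cellulose relative to a soluble donor. Its activity on paper is much lower in 0.1% BSA than at percent levels, whereas soluble activity changes little, so a low ratio can be mistaken for donor preference. Your worksheet asks only whether the reaction occurs. A signal that is already clear answers that question, and a larger one would give the same answer. You need no additional BSA condition.

Have the students average the three active samples, subtract the mean blank and show the spread of the replicates. They should list the reaction conditions, including the 0.1% BSA and the type of paper, as in any practical report. Then they can answer yes and write that EfHTG uses cellulose as a donor with xyloglucan oligosaccharides as the acceptor.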